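Turning something down is easily mistaken for turning it off. Engineers of bacterial circuits meet this when they model a T7 promoter as silent under saturating repressor. Expression really levels off above background, possibly because polymerase slips in after DNA replication, before the repressor returns. They have to measure that floor, or every prediction built on it inherits the error.

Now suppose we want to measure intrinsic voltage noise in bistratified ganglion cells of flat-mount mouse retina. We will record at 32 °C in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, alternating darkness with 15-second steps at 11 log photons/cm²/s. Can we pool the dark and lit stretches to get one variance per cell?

Pooling assumes that inhibited input is absent input, and any that survives will be counted as belonging to the cell. Our drugs correspond to the repressor, and transmission from photoreceptors to the promoter. If light still shifts the voltage, the pooled variance will be too large, and we will call a synaptic signal intrinsic noise.

This cocktail can indeed leave the OFF pathway partly working, probably through GluK1 kainate receptors. Cells with OFF input may hyperpolarize throughout a step and burst afterwards. Labs' results differ, and population spike recordings may show nothing, so check your own voltage traces. Unlike the modeller, you have a drug for removing the remainder. Compare the last five seconds of each step with baseline, inspect the offset separately, and repeat with the GluK1 antagonist ACET at 1 μM. Keep ACET in the bath for the noise measurements, and pool only when dark and lit stretches agree.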